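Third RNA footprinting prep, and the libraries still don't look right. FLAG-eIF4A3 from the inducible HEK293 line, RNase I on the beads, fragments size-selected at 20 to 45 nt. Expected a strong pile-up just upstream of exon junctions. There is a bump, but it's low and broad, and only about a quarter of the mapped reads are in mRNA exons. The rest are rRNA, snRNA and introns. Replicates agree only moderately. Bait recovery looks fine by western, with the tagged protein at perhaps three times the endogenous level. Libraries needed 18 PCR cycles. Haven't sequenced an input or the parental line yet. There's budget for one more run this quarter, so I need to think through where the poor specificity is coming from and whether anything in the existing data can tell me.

My best bet is that a single FLAG IP is recovering free eIF4A3, spliceosomes and stray RNPs alongside real junction complexes, helped by the threefold overexpression. I'd induce to near endogenous levels, wash with 300 mM salt, elute with FLAG peptide and add a second IP against Magoh or Y14. Given the snRNA and introns, I'd also try 1% Empigen BB during FLAG binding and washes. It strips eIF4A3's loose association with splicing complexes, while eIF4A3 locked onto RNA by Magoh and Y14 holds without crosslinking. That applies to in vitro splicing reactions, so I'd check yield from cell lysate.

Next is incomplete digestion, which would broaden the peak and leave other RNPs tethered, so I'll titrate RNase I over a tenfold range either way. Low complexity probably adds to the replicate scatter, given 18 cycles, and calls for more cells and UMIs.

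The existing reads can help separate these. I'll plot fragment centres relative to junctions by read length, using spliced alignments. If short reads peak sharply near minus 24 and long ones smear, digestion is the problem. If all lengths sit on a high baseline and intronless mRNAs have similar coverage, it's purification. Heavy duplication, with replicates agreeing only on abundant genes, indicates too little material. I'll also check whether spliceosomal snRNAs and introns track together, suggesting copurifying spliceosomes.

Before sequencing, I'll compare single IPs with and without Empigen, tandem and parental IPs by end-labelling the RNA, looking for a bait-dependent footprint. The last run should include two or three replicates of the winner, plus input and parental controls. If tandem yield is too low, I'll use a single IP with lower induction and peptide elution, plus Empigen if it helped.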